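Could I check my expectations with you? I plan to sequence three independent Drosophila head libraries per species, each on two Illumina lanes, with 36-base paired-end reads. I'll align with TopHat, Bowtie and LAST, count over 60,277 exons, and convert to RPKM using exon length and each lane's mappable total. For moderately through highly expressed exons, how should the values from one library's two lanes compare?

Let's walk the material through and see where the lanes could diverge. Extraction and poly(A) selection can favour 3′ ends, priming and ligation have sequence preferences, cleanup and tube surfaces lose some fragments, and PCR skews GC content. All of that happens before we split the library, so both lanes inherit the same distortions.

After the split we have denaturation, dilution, the flow cell surface and the sequencing reagents. Loading differences mostly change total yield, which we divide out. Cluster density or chemistry could also shift GC representation, but that would need to differ by tens of percent between lanes to spoil agreement, and normally it is much smaller. Short reads can misalign, but with the same pipeline, reference and exon lengths, we make the same errors twice.

That leaves counting noise. At 100 independent fragments per exon, we expect lanes to differ by roughly 14%, at 1,000 by about 4.5%, and at 10,000 by about 1.4%. Short exons will be noisier at a given RPKM because they collect fewer reads.

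So for moderately through highly expressed exons, we should see close agreement, with RPKMs lying along the identity line, little systematic offset, and relative scatter narrowing as counts rise.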